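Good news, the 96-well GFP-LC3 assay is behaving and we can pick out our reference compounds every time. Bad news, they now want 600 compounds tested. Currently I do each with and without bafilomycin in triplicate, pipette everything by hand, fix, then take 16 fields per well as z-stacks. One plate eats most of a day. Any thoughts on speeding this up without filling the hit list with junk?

I'd run a lean primary screen and save the full design for the hits. Test each compound at one concentration, typically 10 µM, in single wells with and without bafilomycin. Keeping both arms separates inducers from lysosomal blockers. At 80 compounds per plate, that is 16 plates, with 16 wells on each for DMSO and reference controls.

Imaging is probably your biggest saving. Reanalyse existing plates using four fields and one plane, aiming for at least 200 cells per well. If the references still separate in single wells, ideally with Z′ around 0.5, adopt that with autofocus. Otherwise, try six fields or three planes.

Prepare compound source plates once, transfer with a multichannel, and borrow a bulk dispenser for cells and fixative. Process about four plates per batch and store them fixed in PBS, dark at 4°C, for unattended imaging. Pilot one plate on two days first to check reproducibility and edge effects.

To keep junk out, normalise within each plate and flag wells with substantial cell loss, shrunken nuclei or compound fluorescence. Retest the best 30 to 50 in triplicate, then run dose responses from fresh stock and confirm by LC3-II blot or tandem reporter.

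If even 16 plates is too many, screen with bafilomycin alone, accepting that you will miss most late-stage blockers.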